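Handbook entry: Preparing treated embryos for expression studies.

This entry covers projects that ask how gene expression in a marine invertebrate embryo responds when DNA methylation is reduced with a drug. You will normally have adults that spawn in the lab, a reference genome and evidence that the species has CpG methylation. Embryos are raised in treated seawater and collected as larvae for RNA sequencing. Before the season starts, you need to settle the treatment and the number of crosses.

An inhibitor's potency in mammalian cells, or even in a related invertebrate, predicts its effect in your embryos poorly.

1. Test several compounds together, each with matched solvent. Include zebularine (10, 25, 50 and 100 µM), which some annelids tolerate, and GSK-3484862 (around 5 µM). The latter can remove most methylation in anemone embryos without visible harm but still needs testing in annelids.
2. Score cleavage, gastrulation, survival and larval anatomy. Separate disorganized embryos from small, patterned larvae, which remain usable.
3. Run shallow enzymatic methyl sequencing, with conversion controls, on at least three crosses, because deformity does not prove demethylation. Divide methylated CpG calls by all CpG calls and subtract treated from control.
4. Adopt the lowest dose that gives a repeatable loss and preserves gastrulation and body plan. Demanding a halving could exclude your only workable drug.
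5. Allow about 8(s/d)² + 2 crosses for 80% power, with d the pilot loss and s the standard deviation of paired differences.
6. Confirm the loss globally in the final samples, since scattered loss may yield no significant regions.
7. Seek independent evidence, such as genetic disruption, before attributing expression changes to demethylation, because effective drugs can still be toxic.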